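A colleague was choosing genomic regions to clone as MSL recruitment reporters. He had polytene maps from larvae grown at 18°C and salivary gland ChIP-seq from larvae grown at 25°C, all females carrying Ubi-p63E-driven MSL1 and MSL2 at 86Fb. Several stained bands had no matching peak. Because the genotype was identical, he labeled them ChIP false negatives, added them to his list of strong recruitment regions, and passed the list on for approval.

The cloning should wait, because identical genotypes do not guarantee identical doses. Unlike GAL4/UAS, these transgenes can give more protein at 18°C, so the unmatched bands could be weak sites occupied only when protein is plentiful. He should repeat the spreads at 25°C and retain the candidates that still stain. Since evidence for the effect is limited, he should also blot female glands for both proteins against twofold dilutions, dividing normalized signal at 18°C by that at 25°C. Ratios consistently above one across rearings would show that his maps reflect different doses.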